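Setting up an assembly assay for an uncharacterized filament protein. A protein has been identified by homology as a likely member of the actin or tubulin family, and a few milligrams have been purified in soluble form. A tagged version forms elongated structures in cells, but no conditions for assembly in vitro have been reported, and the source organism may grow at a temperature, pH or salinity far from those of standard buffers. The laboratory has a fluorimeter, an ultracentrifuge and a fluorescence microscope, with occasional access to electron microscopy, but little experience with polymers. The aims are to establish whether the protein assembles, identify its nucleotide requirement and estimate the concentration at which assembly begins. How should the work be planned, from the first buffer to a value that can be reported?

I would screen by sedimentation, confirm filaments by microscopy, and then measure the critical concentration two ways. Use untagged protein if possible, since tags can alter assembly.

Start with 50 mM HEPES at pH 7.2, 100 mM KCl, 5 mM MgCl2, 1 mM EGTA and 1 mM DTT, near the organism's growth temperature. Also try pH 6.5 and 8, and 50 and 500 mM salt, extending to 1 to 3 M KCl for a halophile that accumulates salt. Aim to match the cytoplasm, which is often near neutral even in acidophiles, and set the pH at the working temperature.

Preclear the protein by ultracentrifugation, then set up 50 µL reactions at 10 µM with 2 mM ATP, GTP, ADP, GDP or no nucleotide. Each uses only about 20 µg of a 40 kDa protein. Incubate for 15 to 30 minutes, spin at 100,000 × g or more for 20 minutes at the same temperature if the rotor allows, and run equal fractions of supernatant and pellet on a gel. Practise on actin or tubulin first.

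Look for pelleting that depends on nucleotide and reverses on its removal. Pelleting in every tube suggests aggregation. If nothing pellets, try more protein, potassium glutamate or 5% PEG, and AMP-PNP or GMPCPP in case filaments turn over quickly. Check hits by negative stain (molar salt tends to crystallize on the grid), or by fluorescence microscopy with about 10% labelled protein while you wait.

Next, follow right-angle scattering with both monochromators at 350 nm, adding nucleotide after a stable baseline. This gives the time to plateau. If the signal then falls, add a nucleotide regenerating system. If a halophilic actin pellets but shows nothing by scattering or fluorescence microscopy, try three-hour endpoints with about 17.6% PEG 8000, which probably helps by bundling filaments. Include ADP and protein-free controls, and compare with PEG-free pelleting, since crowding can shift the threshold.

Finally, measure eight to ten concentrations spanning the threshold, plot plateau signal against concentration, and extrapolate the rising line to the baseline. Pelleted versus total protein should extrapolate to a similar value, and the supernatant should level off near it unless some protein is inactive. Report the apparent critical concentration as the mean and standard deviation of three independent titrations, ideally from two preps, stating buffer, nucleotide and temperature.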